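If you studied the retina, you would naturally take a cell stained for neurofilament-M to be a ganglion cell, one of those that form the optic nerve. In the early chick you would often be wrong, because precursors of every other neuronal class express it in passing. A badge of identity at one age can be common property at another.

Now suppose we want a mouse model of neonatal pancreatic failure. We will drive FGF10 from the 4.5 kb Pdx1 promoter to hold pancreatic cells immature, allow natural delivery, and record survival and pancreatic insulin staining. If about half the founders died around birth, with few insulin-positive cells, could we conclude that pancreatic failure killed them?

Notice that we would be blaming one organ for a whole animal's fate on the strength of a badge. Whoever else wore it during development has been left out of the account. Our equivalent of those retinal precursors sits in the lung bud, where PDX1 appears weakly around embryonic day 12.5. We might be calling a breathing failure a pancreatic death.

And whereas an antibody merely reveals a passing phase, FGF10 appears to prolong it, by keeping the expressing cells as progenitors. This construct severely malforms the lung in something like half of founders. So those deaths would not establish our model. Collect before birth, expecting lung expression, and section every lobe, since only one may be abnormal. Compare branching with nontransgenic littermates, and test for local production by transgene-specific RT-PCR and in situ hybridization.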